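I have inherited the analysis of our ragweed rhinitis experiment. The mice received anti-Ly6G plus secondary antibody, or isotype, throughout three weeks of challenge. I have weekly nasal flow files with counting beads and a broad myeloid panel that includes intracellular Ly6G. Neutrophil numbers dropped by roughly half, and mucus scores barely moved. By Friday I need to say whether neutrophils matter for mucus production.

Each count arises by adding two nasal populations, Siglec-F+ and Siglec-F− neutrophils, and prolonged treatment may remove the first more reliably. My "half" could therefore conceal one nearly absent population and one largely intact. I will split the gate by Siglec-F and report, for both subsets every week, 100 × (1 − mean treated count / mean time-matched isotype count), with confidence intervals. Unchanged mucus cannot rule out whichever subset survived. Reports of this imbalance are few and mixed, so I must see whether our files actually show it.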